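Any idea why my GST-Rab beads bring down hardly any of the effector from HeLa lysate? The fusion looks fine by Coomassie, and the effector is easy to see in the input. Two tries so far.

Most likely your Rab is GDP-bound, as bacterial preparations often are, and effectors want the GTP form.

Incubate the beads with 1 mM GTPγS in buffer containing 10 mM EDTA and 5 mM MgCl2 for 30 minutes at room temperature, then raise MgCl2 to 20 mM. Keep 5 mM magnesium and no EDTA in the lysate and washes, checking your inhibitor tablets too. Run GDP-loaded beads alongside, ideally blotting for a second known effector to confirm that loading worked.

If that control binds but yours doesn't, the interaction is probably weak. Use about 50 µg of bait with several milligrams of concentrated lysate, and give three quick, cold washes at 100 to 150 mM NaCl. Failing that, overexpress the effector or try a GTPase-deficient Rab.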